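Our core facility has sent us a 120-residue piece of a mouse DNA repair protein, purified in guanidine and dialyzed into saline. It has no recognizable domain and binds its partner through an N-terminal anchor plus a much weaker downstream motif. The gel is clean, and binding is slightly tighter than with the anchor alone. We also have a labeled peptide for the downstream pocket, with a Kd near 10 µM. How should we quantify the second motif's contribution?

First obtain a batch lysed cold and purified without denaturant or heat. Guanidine may have erased local structure that presents both motifs at once, even though no domain is recognizable. Dialysis does not guarantee recovery, and anchor binding could conceal the loss. Request matching native controls, one without the downstream motif and one with a disabled anchor.

Next, measure the pocket directly by fluorescence polarization. Recheck the probe's Kd with your partner batch, then titrate each fragment into 1 µM probe and 4 µM partner. Using total probe L, partner P and fragment C, and bound probe B, calculate free partner R = Kd × B/(L − B) and bound fragment X = P − B − R. The competition constant is Kc = R × (C − X)/X.

Finally, measure overall affinity without washing. Strong cooperation brings Kc near the overall dissociation constant and makes the deletion bind more weakly. Lasting damage is not established for fragments generally, so include the facility's batch after verifying its mass. Disproportionately poor competition would disqualify it.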